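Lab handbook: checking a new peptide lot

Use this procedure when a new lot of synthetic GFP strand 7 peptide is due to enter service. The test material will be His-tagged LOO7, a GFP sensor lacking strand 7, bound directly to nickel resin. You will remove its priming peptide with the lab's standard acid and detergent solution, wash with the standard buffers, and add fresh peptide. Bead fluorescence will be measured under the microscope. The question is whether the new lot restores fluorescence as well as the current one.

The standard acid and detergent treatment works for LOO7 on nickel resin. A different preparation is needed for the related sensor LOO8 when it is fused into Ultrabithorax (Ubx) fibers. Those fibers show no significant recovery after stripping and washing at 0.3–0.5 M NaCl, perhaps because the empty sensor adheres to Ubx, and they require 1.0–1.25 M. This procedure uses LOO7 and contains no Ubx, so the buffers need no adjustment.

1. Resuspend one batch of loaded resin and image a small sample. This confirms that the primed sensor is fluorescent before you begin.

2. Treat the batch with the standard acid and detergent solution for its usual time. This releases the priming peptide and frees the binding site. Treating all the resin together keeps differences in stripping out of the comparison.

3. Remove the liquid and carry out the standard washes. Check that the last wash has returned to its intended pH, because leftover acid suppresses GFP fluorescence. Thorough washing also removes old peptide that could rebind.

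4. Divide the resin equally into three groups of replicate tubes. Add the new lot to one group, the current lot at the same concentration to another, and buffer alone to the third. The current lot shows that the sensor responds, and the buffer tubes reveal residual fluorescence.

5. Incubate all tubes together in the dark for the usual binding period. Matching time and temperature makes the lots comparable.

6. Image beads of similar size at fixed, unsaturated settings, and subtract the mean of the buffer group. Divide the corrected signal for the new lot by that for the current lot.

Run the check with the standard solutions. Accept the new lot if both lots clearly exceed the buffer control and agree within normal replicate variation.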